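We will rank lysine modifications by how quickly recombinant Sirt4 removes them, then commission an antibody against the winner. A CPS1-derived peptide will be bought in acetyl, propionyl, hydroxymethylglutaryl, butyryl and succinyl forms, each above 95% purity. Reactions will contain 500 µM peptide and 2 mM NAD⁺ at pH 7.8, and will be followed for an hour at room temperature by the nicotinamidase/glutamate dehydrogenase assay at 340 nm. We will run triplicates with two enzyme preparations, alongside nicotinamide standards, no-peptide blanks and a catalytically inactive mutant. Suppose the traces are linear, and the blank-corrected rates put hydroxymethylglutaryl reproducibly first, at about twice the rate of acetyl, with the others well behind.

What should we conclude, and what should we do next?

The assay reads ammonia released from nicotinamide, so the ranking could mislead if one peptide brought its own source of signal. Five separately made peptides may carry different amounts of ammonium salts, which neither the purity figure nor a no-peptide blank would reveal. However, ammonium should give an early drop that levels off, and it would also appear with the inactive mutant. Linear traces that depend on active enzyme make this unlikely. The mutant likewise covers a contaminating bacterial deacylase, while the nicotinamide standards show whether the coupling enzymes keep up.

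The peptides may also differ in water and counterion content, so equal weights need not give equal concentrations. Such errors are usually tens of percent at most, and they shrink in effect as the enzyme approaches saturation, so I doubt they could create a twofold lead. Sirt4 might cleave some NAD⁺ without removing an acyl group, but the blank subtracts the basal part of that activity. Would anything in this experiment look different if a peptide stimulated extra cleavage of that kind? The blank lacks the peptide, the mutant lacks the activity, and both enzyme preparations would behave alike. The traces could stay perfectly linear, so the clean controls offer no evidence against it. It is also chemically plausible, since nicotinamide leaves before deacylation is complete, and different acyl groups need not finish the reaction equally often. I cannot tell how large the effect is here, but a twofold lead would disappear if hydroxymethylglutaryl finished half as often as acetyl.

You have therefore ranked NAD⁺ turnover, and the fastest-removed modification is not yet established. Hold the antibody order and repeat the two leading reactions under identical conditions. Quench aliquots at the start and after an hour, then measure how much deacylated peptide each has made by reverse-phase HPLC against standards. Check that substrate loss matches product gain, and choose the winner by the amount of product formed.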